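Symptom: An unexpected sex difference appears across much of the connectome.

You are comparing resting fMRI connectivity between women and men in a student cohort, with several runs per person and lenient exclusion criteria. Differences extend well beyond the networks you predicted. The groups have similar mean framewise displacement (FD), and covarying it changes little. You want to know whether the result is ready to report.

**Possible cause:** The groups may move equally far on average but differ in the spikiness, tempo or persistence of their movement. Covarying mean FD can leave those differences intact.

**Check:** For each trace, obtain the mean, median, standard deviation, skewness, log maximum, gamma shape and log scale, and three Hurst estimates (MATLAB's wfbmesti). Use wavelets to get the proportion of variance at 0.01–0.08 Hz and the log ratio of fast (above 0.08 Hz) to very slow (0.005–0.01 Hz) variance. Average by participant, standardize, and derive principal components. Test both features and components for sex differences, and confirm that loadings replicate in split halves.

**Fix:** Refit with about five components as covariates. Using partial least squares with permutations, test whether the features predict connectivity once those components are regressed out. Keep adding components until they do not, since the number depends on your pipeline.

**Reporting:** Give the original and refitted estimates together. Evidence for sex differences in motion pattern is tentative, so rely on your own check. Adjustment can remove real differences, and surviving ones may still reflect breathing or global signal.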